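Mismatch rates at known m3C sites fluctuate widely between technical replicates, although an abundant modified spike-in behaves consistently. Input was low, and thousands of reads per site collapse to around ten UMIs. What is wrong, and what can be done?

You are sampling too few molecules. Ten UMIs means about ten observations, giving a standard deviation of up to 16 percentage points. The abundant spike-in escapes this bottleneck, and deeper sequencing won't help.

1. Remake the libraries with more RNA, pooling material if necessary. Aim for 400 unique molecules per site for roughly ±5 points at 95% confidence.
2. Reduce losses with fewer cleanups, low-binding tubes, target-specific priming and a read-through reverse transcriptase.
3. Dilute the spike-in to target abundance. Poor recovery implicates the preparation, while good recovery suggests scarce or poorly captured targets.

For existing data, call one consensus per UMI, pool technical replicates and report binomial confidence intervals, treating sparse sites as qualitative.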